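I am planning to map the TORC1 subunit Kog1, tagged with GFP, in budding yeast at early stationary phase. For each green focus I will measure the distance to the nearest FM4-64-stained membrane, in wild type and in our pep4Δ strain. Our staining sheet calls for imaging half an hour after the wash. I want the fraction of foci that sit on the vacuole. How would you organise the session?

A quick analysis could call a focus vacuolar when its nearest red neighbour is really the plasma membrane or a cytoplasmic punctum. Half an hour is a log-phase chase, and FM4-64 is reported to take considerably longer to reach the vacuole in early stationary cells. At that stage pep4Δ also falls behind wild type, in one S. cerevisiae background at any rate, with many cells still carrying surface and punctate dye after 3 h. Unequal labelling could thus pass for relocation of Kog1.

Pulse with 2 µM dye for 5 min, wash, and chase for 3 h. Since TORC1 responds to nutrients, consider using each culture's own cell-free spent medium throughout, and confirm the timing in it. Before measuring distances, compare the strains at equal culture age, tallying clean rims against surface or punctate staining.

If many cells lag, try 5 h. It may not help, so keep it only if the tally improves, staggering pulses to match ages at imaging. Should labelling remain partial, test viability, report the affected fraction, and measure distances in both strains from a validated independent vacuolar marker.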